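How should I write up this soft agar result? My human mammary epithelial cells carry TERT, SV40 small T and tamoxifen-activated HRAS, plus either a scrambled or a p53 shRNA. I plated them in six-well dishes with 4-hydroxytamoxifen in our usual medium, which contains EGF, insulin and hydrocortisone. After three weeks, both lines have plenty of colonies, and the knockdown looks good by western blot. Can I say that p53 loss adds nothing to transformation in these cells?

Best answer: Not yet. With a constant supply of EGF, insulin and hydrocortisone, these cells can form colonies despite intact p53, leaving little room for knockdown to add more. The supplements may remove the stress that engages p53. Repeat the assay with all three withheld for the first three days in agar, while RAS is on.

1. Grow both lines in complete medium without 4-hydroxytamoxifen. Wash them in supplement-free medium before plating.
2. On day 0, seed in 0.35% agar over a 0.6% base. Make both layers and the liquid overlay with inducer but without the three supplements.
3. Keep the supplements out through days 1 and 2.
4. On day 3, feed with inducer and all three supplements at their usual concentrations. The cells will see roughly feed concentration × feed volume ÷ total well volume, so match volumes across wells.
5. Give complete medium and fresh inducer every two to three days, and count at about three weeks.

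Run both lines under your original schedule too, and include uninduced wells. You want the condition that gives sparse control colonies and plentiful knockdown colonies. In parallel adherent cultures, confirm that RAS is induced without supplements and compare survival after withdrawal.

If the controls stay crowded, look for pituitary extract or serum in the medium and try a longer withdrawal. Also check their p53 response, since the change is unlikely to help if that is defective. If neither line grows, check viability and shorten the withdrawal.

The support for this comes from one mammary cell system. Three days is a working duration, the responsible supplement is unknown, and the agar percentages, feeding intervals and endpoint are simply conventional.

If the lines separate, write "p53-dependent colony formation after transient supplement deprivation," because the difference may reflect stress tolerance as well as anchorage independence.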